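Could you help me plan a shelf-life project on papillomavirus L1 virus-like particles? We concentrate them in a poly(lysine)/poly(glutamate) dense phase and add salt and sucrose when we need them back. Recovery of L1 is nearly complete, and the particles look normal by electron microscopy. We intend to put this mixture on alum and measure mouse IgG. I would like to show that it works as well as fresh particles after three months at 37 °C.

Most people would start the incubator and assume that intact particles guarantee a normal response at time zero. That could leave you blaming heat for a loss caused by formulation. Expect lower IgG even before storage, since the polypeptides accompanying your particles may obscure epitopes or compete for alum. Do not count on extra adjuvant activity from them. This is a cautious extension of limited parvovirus evidence, so test it first.

Run an unheated pilot comparing fresh particles in buffer, in release solution, and in release solution with polypeptides, alongside recovered particles. Keep L1 and alum doses equal, and add a polypeptide-only group. This sequence shows whether the vehicle, the polymers, or encapsulation costs you antibody.

Read serum dilution series on native particles. Calculate the recovered-to-fresh ratio of geometric mean titers, and require its lower confidence bound to exceed a preset margin.

If it fails, try stripping out the polymers before adding alum, or switch to shorter chains. Neither fix is proven, so confirm the antibody response before committing three months to storage.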